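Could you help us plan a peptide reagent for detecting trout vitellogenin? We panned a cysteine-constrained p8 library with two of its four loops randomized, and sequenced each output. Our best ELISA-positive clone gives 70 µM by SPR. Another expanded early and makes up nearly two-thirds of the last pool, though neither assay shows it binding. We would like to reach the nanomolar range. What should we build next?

Most people would mature only the 70 µM clone. That risks losing your best parent, since successive rounds with avidity can reveal binders beneath the sensitivity of both assays. Take the dominant clone forward too. Such rescues have worked, but their success rate is unknown, so include checks.

First, adjust its phage dose until you have a readable signal, and challenge it with your confirmed peptide. Reduced binding suggests overlap, but unchanged binding may mean another site.

Second, scan all four loops and every other non-cysteine position with individual NNK codons. Pan the mixture for two rounds and compare residue frequencies before and after. Stop if omitting vitellogenin leaves recovery and preferences unaltered.

Third, build two libraries, each fully randomizing one previously untouched loop while retaining your selected loops. Use p8 for both, as this parent may be too weak to survive monovalent selection.

Finally, shift around ten improved clones to p3 and continue maturing those with ELISA signals over double background. Synthesize and fold several descendants for SPR, because similar ELISA signals can conceal very different affinities.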